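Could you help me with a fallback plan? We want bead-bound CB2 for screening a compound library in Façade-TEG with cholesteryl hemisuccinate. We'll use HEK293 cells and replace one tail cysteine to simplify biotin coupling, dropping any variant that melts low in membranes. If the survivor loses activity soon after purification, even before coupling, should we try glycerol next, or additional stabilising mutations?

Before either, consider that your filter acts on the receptor in one state and your screen needs it in another. When different interactions keep a protein intact in the two states, a filter can pass the fragile candidates and throw away the sturdy ones.

CB2 that has lost its palmitoylated cysteine gets through a membrane filter easily, then loses activity quickly in your detergent. It may need the fatty chain to moor its tail, though that is conjecture. You could spend months repairing damage that another substitution would have avoided.

Go back to the variants you dropped, because one that melts low in membranes can be close to wild type once purified. Put every functional variant, and wild type, through a miniature purification into the screening buffer, with the same additives in each. Incubate at about 41 °C and measure what fraction of G protein activation remains over time, allowing roughly 20 ng per reaction. Have the palmitate located by tandem mass spectrometry too, asking the operator to omit reduction and alkylation. Build your beads with the variant that lasts best and leaves that residue intact.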